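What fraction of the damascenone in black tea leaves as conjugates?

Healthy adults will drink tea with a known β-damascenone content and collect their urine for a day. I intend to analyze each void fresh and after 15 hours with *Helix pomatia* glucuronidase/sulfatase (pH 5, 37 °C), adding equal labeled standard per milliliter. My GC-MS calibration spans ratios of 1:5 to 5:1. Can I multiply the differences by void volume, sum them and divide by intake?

That calculation cannot establish a conjugated fraction, because damascenone's precursors in urine are unknown. Your treated readings are also likely to exceed calibration. Treatment raises damascenone by something like twenty- to thirtyfold, though that factor is tentative. Structure is a poor guide here: even methional and dimethyl trisulfide, with no obvious conjugation site, typically climb ten- to fifteenfold.

Before the collections, measure one urine fresh, treated and incubated without enzyme, alongside enzyme in buffer. For the treated aliquot, first try:

Spike = expected fresh concentration × urine aliquot volume × 25.

Keep that amount if the ratio lands between 1:5 and 5:1, and otherwise adjust and rerun. A rise confined to treated urine needs no correction. If urine rises without enzyme, correct for that or shorten the incubation. If the blank is high, subtract it or change enzyme.

Then run the series with separate fresh and treated spikes, repeating any sample outside calibration. Sum your volume-weighted differences and report them as damascenone released or formed by treatment per day's urine.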